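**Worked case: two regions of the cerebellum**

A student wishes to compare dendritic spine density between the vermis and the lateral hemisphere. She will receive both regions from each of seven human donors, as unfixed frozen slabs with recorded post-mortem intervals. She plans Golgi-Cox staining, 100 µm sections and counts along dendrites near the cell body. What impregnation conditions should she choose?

Most people would first worry about unequal post-mortem intervals, but these are matched, because each donor supplies both regions.

The delay still to come matters more: the specimens must lie for weeks in a reagent that does not reach every part at once. Until a sample is really inactivated, its components continue to react, and the measurement drifts away from the starting state. Harsh surroundings are no guarantee. SpyCatcher and SpyTag, protein partners that link irreversibly, can apparently continue linking during storage after being boiled in detergent, perhaps through refolding, which exaggerates the earlier coupling.

Her equivalent of the boiled sample is a slab in mercury and chromium salts. It looks preserved, while its enzymes are probably still dismantling neurons ahead of the stain. Spine counts would fall in both regions, possibly far enough to hide a real difference.

She should impregnate near 0 °C, because thawed, unfixed human brain autolyses when stained warm. Room temperature reveals only about one neuron for every four seen in ice water. Each slab should be thawed just enough to trim to 3 mm, placed in prechilled solution and kept in a dark ice-water bath, with fresh cold solution on days 1, 8, 15, 22 and 28. She should wait the full 30 days, since spines fill later than cell bodies. The cold shortens visible dendrites somewhat, but gives many more neurons and spines in the stretch she intends to count.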